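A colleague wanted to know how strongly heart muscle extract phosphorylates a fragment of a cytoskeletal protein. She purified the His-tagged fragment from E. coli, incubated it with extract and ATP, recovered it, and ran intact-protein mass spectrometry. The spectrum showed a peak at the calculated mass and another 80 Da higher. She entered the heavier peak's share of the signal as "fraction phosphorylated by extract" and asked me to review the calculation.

First, measure the same batch of fragment before it meets any extract. Protein can leave E. coli already phosphorylated, even without a kinase domain. A phosphate adds 80 Da whenever it was attached, so her figure includes anything the bacteria contributed. Evidence for this is limited and does not establish how often it happens, so her own stock must settle the matter.

I recommend this sequence.

1. Record spectra of the stock with and without phosphatase treatment. A heavier peak that shrinks on treatment indicates existing phosphate. If there is none, go to step 5.
2. Treat the batch with alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Start from six hours at 37 °C, using a pilot to find the dose and time beyond which the peak stops shrinking. Include a mock incubation and watch for precipitation or breakdown. Omit treatment if the kinase needs a priming phosphate.
3. Repurify on Ni-NTA, since leftover phosphatase would undo the kinase's work. The phosphatase must therefore lack a His tag. Dialyze into kinase buffer free of phosphate and EDTA.
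4. Take another spectrum before aliquoting, because some phosphate may survive.
5. Repeat the assay with this one batch, adding a no-extract control and a complete reaction quenched at time zero.
6. Using identical instrument settings, calculate f = phosphorylated signal/(phosphorylated + unmodified signal), and report f(end) − f(zero). Confirm that phosphatase removes the gain.

The two forms may ionize somewhat differently, so these fractions are estimates. The gain also reflects all the kinases and phosphatases in the extract together. Until she has the starting value, however, her spectrum cannot show that the extract added any phosphate at all.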